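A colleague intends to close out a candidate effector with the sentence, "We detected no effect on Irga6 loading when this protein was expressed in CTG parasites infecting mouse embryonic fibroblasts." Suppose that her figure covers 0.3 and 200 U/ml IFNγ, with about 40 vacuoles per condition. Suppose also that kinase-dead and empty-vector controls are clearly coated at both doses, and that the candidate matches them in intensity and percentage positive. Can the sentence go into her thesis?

Yes, it can. A negative would be premature if it rested on strong induction or counting alone. In these cells, 200 U/ml conceals the Irga6 reduction caused by type I ROP18 in CTG, and a depleted vacuole can still score as positive.

Her figure, however, would already include intensity at 0.3 U/ml, with enough control signal for a decrease to register. Her wording also confines the claim to the parasite background, delivery method and target examined. She should keep the sentence as written and move on.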